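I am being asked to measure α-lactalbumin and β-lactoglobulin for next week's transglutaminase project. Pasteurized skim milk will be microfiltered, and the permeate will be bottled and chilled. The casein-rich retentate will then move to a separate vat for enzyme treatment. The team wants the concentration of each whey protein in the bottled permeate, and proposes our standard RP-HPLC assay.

I first need to trace where the enzyme goes. If I were analysing skim milk treated with transglutaminase, I would want a non-reducing gel against an equally heated enzyme-free control, because whey peaks in that milk can increase while the monomer bands diminish.

Here the permeate is bottled before any enzyme is used, and only the retentate receives it. Nothing from the preparation or its action can reach my samples, so the peak areas have their ordinary meaning. I will run the standards, inject the permeate and report both concentrations from the calibration curves.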